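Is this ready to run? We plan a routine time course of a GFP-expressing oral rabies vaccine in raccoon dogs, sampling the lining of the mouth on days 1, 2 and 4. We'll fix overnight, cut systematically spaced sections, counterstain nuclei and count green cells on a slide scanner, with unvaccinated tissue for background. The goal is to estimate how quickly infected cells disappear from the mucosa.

One assumption still needs testing: you are equating the disappearance of a signal with the disappearance of whatever carried it. An observed decay combines loss of the carriers with loss of signal from surviving carriers. If the second is appreciable, the estimated rate comes out too fast.

In your design, any infected cell that stops glowing is booked as cleared. There is a specific reason to suspect this. In fox tonsils, vaccine GFP and rabies nucleoprotein label the same cells on day 1, but by days 2 and 3 some cells are strongly positive for nucleoprotein alone, probably because its inclusions are more stable than soluble GFP. That evidence is limited and comes from another species and tissue, so it doesn't establish what your mucosa will do.

Before committing to green counts, stain sections from all three days for nucleoprotein with a red or far-red secondary, and add a secondary-only control. Agreement on day 1 alone would settle nothing. Search in the antibody channel, confirm at high magnification that positive cells have nuclei and cytoplasmic inclusions, and calculate what share lacks GFP each day. If that share stays negligible, your original readout is reasonable. If it climbs, do as is needed in fox tonsil: count every nucleoprotein-positive cell as infected, and treat GFP as additional information.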